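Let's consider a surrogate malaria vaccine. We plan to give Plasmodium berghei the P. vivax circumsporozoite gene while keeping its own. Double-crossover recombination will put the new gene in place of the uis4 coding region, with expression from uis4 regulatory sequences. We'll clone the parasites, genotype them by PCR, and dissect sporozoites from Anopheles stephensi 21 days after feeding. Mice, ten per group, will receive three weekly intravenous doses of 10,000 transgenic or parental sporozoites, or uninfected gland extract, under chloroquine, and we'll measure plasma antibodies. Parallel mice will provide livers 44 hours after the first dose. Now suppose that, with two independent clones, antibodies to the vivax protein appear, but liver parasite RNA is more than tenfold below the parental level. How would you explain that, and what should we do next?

We should ask whether the construction itself weakened the parasite, and here there is a specific reason to think so. Replacing the uis4 coding region deletes a parasitophorous vacuole membrane protein needed for normal liver development. Blood stages are haploid, and there is no second copy to compensate. Such sporozoites can reach salivary glands and invade hepatocytes, but most then fail to develop, which readily explains the RNA deficit at 44 hours.

Agreement between two clones argues against a chance mutation, since both share the deletion. Chloroquine targets blood stages and was given to both groups. Antibodies can arise from antigen carried by injected sporozoites, so they do not demonstrate liver growth.

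We cannot blame the vivax protein from this comparison, although a matched uis4 knockout would test for any added cost. The likely explanation is that we made a uis4 knockout. We should rebuild the line with the uis4-driven cassette at a neutral locus such as 230p, leaving native uis4 intact, and confirm normal liver burden before repeating the immunisations.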